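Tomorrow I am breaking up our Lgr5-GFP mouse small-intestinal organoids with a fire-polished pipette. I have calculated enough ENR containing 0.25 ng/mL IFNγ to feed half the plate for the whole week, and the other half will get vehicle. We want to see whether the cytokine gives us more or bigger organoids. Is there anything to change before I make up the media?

Make the first feed cytokine-free for the whole plate. Newly torn fragments establish poorly in IFNγ even at your dose, which would resemble growth suppression despite the vehicle control. Give every well the same rest, at least 90 minutes or conveniently 24 hours, then count and treat. Replenish after two days and restore plain ENR after four, since five can reduce Lgr5-positive stem cells. Measure number and area on day 6. These timings have limited support, so check recovery in your line by also starting a few IFNγ and vehicle wells immediately.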